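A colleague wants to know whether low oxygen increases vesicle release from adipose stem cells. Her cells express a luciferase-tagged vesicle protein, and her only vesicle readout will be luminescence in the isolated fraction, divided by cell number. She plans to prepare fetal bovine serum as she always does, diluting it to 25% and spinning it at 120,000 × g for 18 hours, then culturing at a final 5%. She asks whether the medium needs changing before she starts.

Serum preparation deserves a second look in two circumstances. One is depletion through a 100 kDa membrane, which takes out most of the protein along with the particles. Stem cells grow slowly in that serum at 5%, and sometimes at 10% as well. She uses ultracentrifuged serum, which preserves growth at either concentration.

The other is a readout that responds to leftover bovine particles. Ultracentrifugation leaves about four times as many as precipitation with polyethylene glycol does, so precipitation would be attractive if she were counting all particles by light scattering. Her signal, however, comes from a luciferase encoded by her own cells. The bovine particles carry no tag and give no light, so removing more of them would not lower her background.

Switching would therefore bring no benefit to this measurement, while adding a residual polymer whose effects on her assay she would have to check. Her plan already accounts for differences in cell number between oxygen levels. She should keep her ultracentrifuged serum, use the same batch in both arms and run the experiment as written.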